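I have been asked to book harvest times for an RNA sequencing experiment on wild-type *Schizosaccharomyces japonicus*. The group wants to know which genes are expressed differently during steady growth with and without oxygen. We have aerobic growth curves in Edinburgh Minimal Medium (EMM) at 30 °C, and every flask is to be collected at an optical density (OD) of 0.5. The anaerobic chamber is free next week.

The usual approach is to move aerobic cells into the chamber and reuse their timetable, but I could end up sequencing stalled cells. This yeast needs no added sterols and can approach aerobic rates in anaerobic EMM at 37 °C. However, EMM results differ between laboratories, and nobody has established whether temperature explains that.

So I need a pilot at our own 30 °C. I will take an aerobic overnight culture through a preculture in oxygen-purged EMM, to the end of exponential phase, diluting the lipids made in air. That will seed the measured flasks. Yeast extract with supplements (YES) gets the same treatment, and both media get aerobic counterparts. Sustained growth of an anaerobic *S. pombe* control would suggest stray oxygen.

If my strain fails only in anaerobic EMM, I will move both arms to YES or buffered, supplemented yeast nitrogen base, the tested alternatives.

Only then can I book the harvest, at lag + ln(0.5/starting OD)/μ, where μ is the pilot's exponential slope of ln(OD) against time. I must also confirm that 0.5 falls within exponential phase.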